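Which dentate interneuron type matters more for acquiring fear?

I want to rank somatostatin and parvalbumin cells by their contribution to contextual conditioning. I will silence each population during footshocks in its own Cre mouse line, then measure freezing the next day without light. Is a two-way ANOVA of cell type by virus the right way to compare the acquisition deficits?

That ANOVA compares laser-off recall, which can miss stored fear. Shock-paired dentate somatostatin silencing evokes freezing when repeated, whereas parvalbumin silencing does not, so equal scores could conceal different learning. Findings aren't uniform across labs, so check both lines yourself.

Give each mouse an off-on-off session in the conditioning box and an unfamiliar one, counterbalancing order. A reversible rise in either, absent before training and in fluorophore-only mice and opsin mice shocked without light, indicates a stored association. Compare your lines on recall and light-evoked freezing separately, and postpone the ranking until you have both.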